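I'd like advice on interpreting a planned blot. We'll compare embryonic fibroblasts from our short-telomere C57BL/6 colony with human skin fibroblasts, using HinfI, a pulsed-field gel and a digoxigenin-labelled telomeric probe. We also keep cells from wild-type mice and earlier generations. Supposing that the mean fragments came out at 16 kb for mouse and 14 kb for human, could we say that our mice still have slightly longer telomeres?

Ask first what else is inside the number you're calling telomere length. When a method responds to the target plus something adjoining it, the target gets the credit for both, and a small target can be swamped. Brain atlas alignment suffers from this: the landmark mismatch blamed on the software includes the mistakes of the person who marked the landmarks.

Your probe lights up only repeats, but each fragment migrates according to its full length, back to the last HinfI site. Mouse subtelomeres are poor in those sites and contribute roughly 10 kb, whereas human ones contribute a few. Your mice would have about 6 kb of repeats and the human cells perhaps 10, so the claim would be backwards.

Correct the values before comparing them. Put wild-type, earlier-generation and current samples on one gel, with equal DNA measured fluorometrically after digestion. For each lane, sum the background-subtracted intensities to get I = ΣOD, and calculate mean length as M = ΣOD/Σ(OD/L), where L is the length at each position. Fit M = S + kI and check that it is straight. The intercept S estimates the subtelomere. Report M − S with its uncertainty and the raw mean, against human lengths that have had their own offset removed.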